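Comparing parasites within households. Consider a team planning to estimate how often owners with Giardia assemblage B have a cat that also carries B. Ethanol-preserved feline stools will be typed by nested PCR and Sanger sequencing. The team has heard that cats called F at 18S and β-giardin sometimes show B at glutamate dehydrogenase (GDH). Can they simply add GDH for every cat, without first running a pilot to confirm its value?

Yes. Unambiguous F sequences at the first two loci can accompany B at GDH, so including it increases the detection of feline B. Leaving it out risks classing a household as mismatched when owner and cat share an assemblage. The likeliest explanation is that the assays amplify the assemblages unequally.

All three loci should be attempted on each cat, with a budget that allows for roughly four GDH failures in five. Discordant results are repeated with blanks to look for contamination. A reasonable scoring rule counts a household as sharing B when any feline locus shows it.

A check does become necessary if the team wishes to rely on its negatives. Each assay must then be run in replicate on pure B DNA and on mixtures of B with F, at several ratios and dilutions in faecal extract, with blanks. Dependable recovery justifies "no B detected" as far as the ratio tested.

The team should adopt GDH now and present the proportion of households sharing B as a lower bound.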